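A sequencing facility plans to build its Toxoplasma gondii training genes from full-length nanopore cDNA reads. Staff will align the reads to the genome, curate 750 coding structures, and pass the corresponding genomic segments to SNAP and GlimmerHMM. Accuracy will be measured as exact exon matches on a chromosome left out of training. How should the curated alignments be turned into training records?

Cut the segments separately for each program, leaving 250 bases per side for SNAP and 1,000 for GlimmerHMM. The need for a choice follows from how a record is made.

An alignment fixes a gene's exons and introns, but the exporter decides where the record ends. With N genes and flanks of F bases, training receives about 2NF bases beyond the genes themselves. For 750 genes, that is 375,000 bases at F = 250 and 1.5 million at F = 1,000. Identical gene lists thus yield different training data, whichever instrument supplied the evidence.

Next, take each program's response. In T. gondii at this training size, the larger F lowers SNAP's exon sensitivity and specificity by as much as ten points or so. Distortion of its intergenic model is one candidate explanation, as yet untested. GlimmerHMM keeps almost the same exon scores, while the smaller F can reduce its per-nucleotide accuracy.

Either shared value therefore sacrifices something. Keep the gene list fixed, make F a setting for each program, and write two sets of records.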